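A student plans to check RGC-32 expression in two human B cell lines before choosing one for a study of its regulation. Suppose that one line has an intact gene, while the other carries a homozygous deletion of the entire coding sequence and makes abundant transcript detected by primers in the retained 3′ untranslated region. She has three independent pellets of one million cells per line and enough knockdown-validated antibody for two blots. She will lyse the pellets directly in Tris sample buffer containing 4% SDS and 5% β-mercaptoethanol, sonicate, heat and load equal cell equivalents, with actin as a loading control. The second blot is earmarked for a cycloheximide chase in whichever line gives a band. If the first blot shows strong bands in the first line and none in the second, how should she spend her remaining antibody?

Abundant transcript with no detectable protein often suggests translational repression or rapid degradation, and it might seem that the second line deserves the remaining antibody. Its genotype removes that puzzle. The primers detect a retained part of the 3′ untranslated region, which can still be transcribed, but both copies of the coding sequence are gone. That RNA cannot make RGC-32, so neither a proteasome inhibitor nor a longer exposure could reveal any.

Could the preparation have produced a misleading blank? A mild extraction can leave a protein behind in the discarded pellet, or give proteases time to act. Direct lysis in SDS is harsher, but it does not guarantee full recovery of every protein, and even actin bands would show only that loading was comparable. If the blank line had an intact gene and abundant coding transcript, a small amount of poorly extracted RGC-32 would be a real possibility, and comparing lysis conditions would be worth a blot. With the whole coding sequence missing from both chromosomes, however, there is nothing for a different buffer to recover.

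In the first line, her present buffer already gives strong bands, so she has enough signal to follow a decline. Those bands also show that transfer and detection worked, while the knockdown validation and their absence from the deleted line both support their identity. What she does not yet know is how quickly the protein turns over.

She should choose the line with the intact gene and spend the remaining antibody on the cycloheximide chase as planned, using the same buffer and loading equal cell equivalents at every time point.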